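In low-buffer loop-mediated isothermal amplification (LAMP) read with a pH dye, a primer set can amplify its target from enriched food extracts without a clear colour change. Reading colour alone then clears contaminated samples. The same set can match buffered LAMP on purified DNA, and other targets can read correctly in the same food, so neither rules out the problem.

The evidence is narrow: this occurs with a *Vibrio parahaemolyticus* trh1 primer set and xylenol orange in spiked, autoclaved shrimp. There, colour can require roughly a thousandfold more starting bacteria than buffered LAMP or qPCR. That size shouldn't be assumed for other primers or matrices.

Any pH indicator turns only when enough acid overcomes the buffering present. Weak amplification probably makes too little acid, although buffering by the extract could also explain the failure. Either way, validate every target in your own matrix, which takes a day or two.

1. Spike target-free food, in replicate, with tenfold steps from 1 to 10,000 CFU per 2.5 g, and include unspiked controls. Enrich and extract as you will for routine samples. Workable enrichments at 37 °C are 4 h for spiked, autoclaved shrimp and 16 h for raw seafood.
2. Compare colour with qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min) on the same extracts. This exposes weak targets that purified DNA misses.
3. Wherever colour has the worse limit, retest that target's colour negatives by qPCR or buffered LAMP. Both need extra equipment but recover low-level positives. A 3% agarose gel of the finished reaction also reveals hidden product, but it can miss the lowest levels, and opening tubes risks contamination.

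To locate the fault, dilute target DNA near its detection limit in water and in target-free extract, in triplicate with blanks. Run colour-negative tubes on a gel in a separate area. With clean blanks, a ladder without colour change indicates readout failure. Losing both ladder and colour only in extract indicates inhibition, so dilute or clean the extract.

For readout failure, first try extending incubation from 75 to 90 min. Its benefit isn't established, so recheck the limit and the negative controls. Don't rely on dye titration with strong positives, since the failure can persist afterwards.

A clear positive with valid controls needs no check for this problem, and neither does buffered LAMP read by turbidity or fluorescence. Use colour alone for targets that match the reference method on both spiked and naturally contaminated samples in your workflow. Confirm negatives for targets that fall short, and until a target is validated, confirm any negative on which a decision depends.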